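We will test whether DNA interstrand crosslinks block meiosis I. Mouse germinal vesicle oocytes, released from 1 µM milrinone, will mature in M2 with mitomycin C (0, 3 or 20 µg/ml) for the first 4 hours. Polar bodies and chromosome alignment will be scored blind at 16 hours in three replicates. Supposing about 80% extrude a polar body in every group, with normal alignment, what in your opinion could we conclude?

A negative result is informative only if crosslinks formed and were present when the oocytes divided. The doses correspond to about 9 and 60 µM, bracketing the roughly 30 µM that permanently arrests feeder cells in two to three hours. An oocyte occupies about 0.2 nanolitres, against tens of microlitres of medium, so uptake will not exhaust the drug.

Mitomycin C does need reductive activation, which could be inefficient in oocytes in air. However, feeder cells are also treated in air, and oocytes have reductases and NADPH. At a rough somatic yield of one crosslink per million base pairs, the oocyte's ten billion base pairs would carry ten thousand. Activation would have to be hundreds to thousands of times weaker to leave only a handful, which is unlikely at the top dose.

Repair after washout is the other concern. Germinal vesicle breakdown takes one to two hours and anaphase follows at roughly eight to eleven, leaving four to seven drug-free hours. Crosslink removal takes many hours even in cycling cells and depends largely on replication, which these oocytes have finished. Many lesions should therefore persist. Without replication forks, they should also generate few double-strand breaks, and a link within one duplex does not tether homologues together. Normal division is thus mechanistically reasonable.

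The supportable conclusion is that mitomycin C, at doses expected to crosslink DNA substantially, does not appreciably block completion of meiosis I or disturb alignment at metaphase II. Crosslinks are most likely tolerated at this stage, although their presence is inferred, and a modified comet assay would confirm it. Scoring at 16 hours could miss a delay of a few hours, and the result does not show that the eggs are healthy, since the damage would probably emerge at the first embryonic S phase.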